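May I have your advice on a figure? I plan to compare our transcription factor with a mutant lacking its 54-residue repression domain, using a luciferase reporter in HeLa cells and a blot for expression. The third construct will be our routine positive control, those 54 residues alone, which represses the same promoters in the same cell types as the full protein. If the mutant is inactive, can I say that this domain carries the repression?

Yes, you can. Such an assignment is risky when it rests solely on an inactive large deletion, because removing that much can abolish an activity located in an intact neighboring segment. Your positive control removes that worry. The domain works by itself with the original specificity, and that construct has no neighboring segment to supply the activity.

Run the comparison as planned. Put full-length protein, deletion mutant, isolated domain and empty vector in the same experiment, normalize for transfection, and repeat with independent transfections. Make sure your antibody recognizes all three proteins, or give them a common tag. Include a promoter that the full protein leaves alone, so readers can see the specificity for themselves.

In the legend, base the assignment on the isolated domain and present a loss in the mutant as agreeing with it. You need no finer deletion series or linker replacements for this claim. Go ahead with the figure, and state that the domain is sufficient for repression in your assay.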